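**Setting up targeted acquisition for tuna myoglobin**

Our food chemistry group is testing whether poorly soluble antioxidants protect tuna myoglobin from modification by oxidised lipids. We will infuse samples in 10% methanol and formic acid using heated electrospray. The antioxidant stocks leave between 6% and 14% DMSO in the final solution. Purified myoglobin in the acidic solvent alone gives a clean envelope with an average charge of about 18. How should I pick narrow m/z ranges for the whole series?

**Best answer**

The standard practice is to bracket the biggest peaks of the pure protein, but that assumes the envelope stays put when DMSO is added. Yours may slide towards lower charge and higher m/z. Low volatility does not make DMSO a dependable supercharger. In a heated source, around 5–15% can lower charge even after acid has opened up the protein, with a drop of two to three towards the upper end. In fixed ranges, that could pass for myoglobin being consumed.

For a first guess at 10–14% DMSO, take 0.85–0.9 times 18, which puts you near 15+ or 16+. Not every lab sees this behaviour, so test it on your instrument.

The essential measurement is a wide scan of untreated myoglobin in precisely your sample solvent, with the source set as it will be for the series. Keep the low-charge side in view, since missing intensity may reappear there.

Because your DMSO content varies, map the range. Tee a constant myoglobin stream into DMSO and diluent streams, and step their proportions while holding the combined flow fixed. Around forty steps of one second each may be enough. Account for dilution at the tee and travel time to the source, and rinse out residual DMSO between runs.

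At each level, obtain the mean charge from Σ(zI)/ΣI, with z the charge and I its intensity. Pick the run of consecutive states giving the most total signal, rather than simply rounding the mean. Place ranges at m/z = M/z + 1.007. Use the average mass of the globin without heme for M, because acid releases the heme, and include your expected adducts.

Finally, confirm that each selection holds the highest peak and cannot be improved by a one-charge move up or down. Spray DMSO-free myoglobin again to check that the line is clean. Should you go beyond 15%, remeasure instead of extrapolating.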